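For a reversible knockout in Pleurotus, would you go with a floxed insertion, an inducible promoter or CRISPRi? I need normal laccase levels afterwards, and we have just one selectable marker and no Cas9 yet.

I'd use the floxed insertion, since it keeps the native promoter. An inducible promoter won't reproduce normal laccase regulation, and CRISPRi needs establishing and usually gives only partial knockdown.

Keep loxP out of the short introns, where the scar can impair splicing even with intact splice signals. Put the marker and a terminator in the 5' UTR, about 7 bp before the start codon, oriented so the scar adds no ATG. A scar there can be nearly harmless, but that may not hold in Pleurotus, so check a scar-only version for normal activity. Deliver Cre transiently and screen for marker loss. Use a monokaryon, ideally ku80 deficient, as targeting is otherwise inefficient.

If your marker is pyrG, I'd flank it with direct repeats of native sequence instead, because 5-FOA then selects scarless revertants without Cre.

Other laccases can mask both loss and recovery, so check your gene by RT-qPCR alongside ABTS assays.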